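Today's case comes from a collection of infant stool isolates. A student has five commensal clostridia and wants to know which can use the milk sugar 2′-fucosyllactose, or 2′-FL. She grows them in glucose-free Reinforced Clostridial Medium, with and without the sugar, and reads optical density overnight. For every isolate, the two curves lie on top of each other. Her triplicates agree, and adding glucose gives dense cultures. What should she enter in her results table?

She should enter "undetermined", because the basal medium can hide use. Clostridia that gain nothing from 2′-FL in this broth can consume it in yeast-Casitone medium. Her triplicates all share the same broth, so they share its bias. Glucose cannot reassure her either, since 2′-FL needs extra enzymes or transporters.

The two changes that matter most are a second medium and a direct look at the sugar.

First, run the original broth beside yeast-Casitone, which is YCFA without its fatty acids, using 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated controls, and include a known user.

Second, follow growth for 48 hours to catch late starters. Within each medium, subtract the area under the no-sugar curve from the area with 2′-FL, and compare the difference with replicate variation.

Third, however flat the curves, run supernatants on thin-layer chromatography beside uninoculated medium and standards of 2′-FL, lactose and fucose. If both products accumulate, you have shown only cleavage. Fucose alone fits use of the lactose portion.

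Fourth, compare acetate and butyrate with the no-sugar control.

Fifth, check remaining negatives for an intact GH95 fucosidase gene. Before trying further media, look for both a secretion signal peptide and a fucosyllactose transporter, including its binding protein. Either makes the medium a suspect. An intracellular enzyme without a transporter does not, because the sugar cannot reach it.

Now score each isolate. Substrate loss with extra growth or fermentation in any medium makes it a user, and you state the medium and extent. Intact sugar across media, while the known user consumes it, means "use not detected" under those conditions.

The evidence for this effect is narrow and its cause is unknown. Her isolates may still be negative, and only retesting will tell her.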